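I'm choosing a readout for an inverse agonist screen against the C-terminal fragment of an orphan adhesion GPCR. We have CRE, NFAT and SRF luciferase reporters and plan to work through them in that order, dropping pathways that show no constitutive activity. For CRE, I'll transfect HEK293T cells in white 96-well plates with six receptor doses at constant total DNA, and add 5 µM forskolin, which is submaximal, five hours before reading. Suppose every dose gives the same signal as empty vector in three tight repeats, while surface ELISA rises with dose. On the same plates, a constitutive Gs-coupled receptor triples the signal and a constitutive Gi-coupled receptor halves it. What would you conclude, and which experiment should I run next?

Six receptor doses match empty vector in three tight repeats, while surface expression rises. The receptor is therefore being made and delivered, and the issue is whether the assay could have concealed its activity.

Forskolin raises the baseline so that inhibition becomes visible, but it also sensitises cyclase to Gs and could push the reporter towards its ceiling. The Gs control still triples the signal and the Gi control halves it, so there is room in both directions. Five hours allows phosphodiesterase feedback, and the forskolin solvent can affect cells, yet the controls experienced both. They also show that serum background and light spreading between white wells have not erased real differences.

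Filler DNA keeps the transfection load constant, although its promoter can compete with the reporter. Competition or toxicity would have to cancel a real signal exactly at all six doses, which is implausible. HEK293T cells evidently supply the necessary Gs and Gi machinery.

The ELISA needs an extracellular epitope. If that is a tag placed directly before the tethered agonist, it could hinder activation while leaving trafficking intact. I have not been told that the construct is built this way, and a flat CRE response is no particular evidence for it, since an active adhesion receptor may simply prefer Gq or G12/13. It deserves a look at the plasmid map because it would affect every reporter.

Could the receptor conceal its own activity? The cells supply both Gs and Gi, and nothing restricts the fragment to one of them. Unlike an unrelated artefact, two outputs of the same protein would naturally grow together with dose. If they were about equal under these conditions, every well could match empty vector despite ample room in both directions.

The forskolin concentration helps set their relative weight. Omitting it leaves little cAMP production for Gi to reduce, so any Gs contribution should stand out. Raising it substantially should tilt the assay towards detecting inhibition. A fragment that couples to neither would remain flat throughout. Dual coupling is only a possibility on these facts, but the two explanations make different predictions, and separating them needs no new reagents.

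I would record no net CRE change at 5 µM and rule out neither pathway. The next experiment should be the same receptor series at 0, 5 and 50 µM forskolin, with matched empty vector and the two control receptors at each level. I would drop CRE only if the fragment is silent across that range. I am confident in this order of work, while the best screening readout remains open.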